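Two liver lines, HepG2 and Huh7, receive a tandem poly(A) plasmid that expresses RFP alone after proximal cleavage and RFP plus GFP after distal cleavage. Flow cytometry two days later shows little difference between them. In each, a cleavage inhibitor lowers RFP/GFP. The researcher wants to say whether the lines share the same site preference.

**1. Does the inhibitor response validate the comparison?**

It does not. Transient reporters can respond properly yet conceal differences between lines.

**2. Which experiment would be more informative?**

Integrate the same reporter using piggyBac, select independent pools for about two weeks, and measure median log2(RFP/GFP). Subtract each line's value for a control without the proximal site, then compare.

**3. What might change?**

A difference present in the cells' own genes may now appear. Evidence across lines is sparse, so verify its direction against endogenous isoform ratios.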